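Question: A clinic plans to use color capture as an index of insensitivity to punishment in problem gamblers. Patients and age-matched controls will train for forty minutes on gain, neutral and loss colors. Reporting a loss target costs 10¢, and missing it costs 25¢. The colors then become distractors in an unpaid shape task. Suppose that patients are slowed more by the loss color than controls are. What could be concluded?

Model answer: The index assumes that an action is being discouraged, although that action is the cheapest one available. An action that reliably reduces a penalty is probably reinforced, so its persistence need not reveal any failure to learn.

Here each report of the loss color saves 15¢. Patients who attend to it more might be especially responsive to that saving. The clinic could conclude that the groups differ in capture, but calling the patients insensitive to punishment might mislabel good avoidance learning as a deficit.

The intended question needs a task in which selecting the color is worse than missing it. Errors and timeouts should pay zero throughout. Correct loss responses should lose 10¢ on 80% of occasions and win 10¢ on 20%, with the opposite odds for gain and nothing for neutral. Volunteers generally continue to respond on this schedule, though that needs confirming in patients. The program should always present the color with the fewest correct responses so far, so that each person selects all three equally often. Afterward, participants should explain their wins and losses, and awareness of the color rule should be tested against distractor condition in each group. Finding neither loss capture nor an interaction would weaken deliberate withholding as an explanation, without excluding it.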